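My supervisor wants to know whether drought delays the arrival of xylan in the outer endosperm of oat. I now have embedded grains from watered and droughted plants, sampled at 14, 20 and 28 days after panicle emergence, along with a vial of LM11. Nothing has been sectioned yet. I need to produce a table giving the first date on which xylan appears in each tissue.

The obvious move is to digest with arabinofuranosidase and note when each tissue lights up. But even in differentiated oat, that leaves three or four subaleurone layers nearly dark although xylan is there. Acetylation is the suspected reason, and I could mistake a change in masking for a drought delay.

My table must therefore come from alkali-treated sections. I will use 2 M urea for 30 minutes, rinse, and test NaOH from a starting point of 0.1 M for 30–60 minutes at room temperature. I want the lightest treatment beyond which labeling no longer improves, with tissue still attached. PBS washes to neutrality and 30 minutes in 1% BSA come next, followed by LM11 for one hour at room temperature and overnight at 4 °C.

The evidence is only qualitative, and I cannot assume droughted walls respond alike. At every date, both groups need neighboring enzyme and buffer sections imaged identically. I will enter "first detected" only where xylanase and preincubating the antibody with wheat arabinoxylan each erase the unmasked signal.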